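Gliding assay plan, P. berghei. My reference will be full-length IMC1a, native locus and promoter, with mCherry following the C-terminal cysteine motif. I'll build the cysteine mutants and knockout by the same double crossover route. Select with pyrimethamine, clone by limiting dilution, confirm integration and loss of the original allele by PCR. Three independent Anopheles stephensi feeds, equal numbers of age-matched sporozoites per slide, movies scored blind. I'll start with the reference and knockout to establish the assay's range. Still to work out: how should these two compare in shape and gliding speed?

IMC1a is part of the subpellicular network, which stiffens the sporozoite and supports the membranes anchoring the gliding motor. Deleting it should spoil cell shape and mechanical support while leaving the motor itself present.

Could mCherry after the cysteine motif compromise the reference? That would matter if the motif needed a free C terminus, as in CaaX prenylation. These cysteines are instead likely palmitoylation sites, which work internally. With the full sequence and native expression retained, the reference should behave essentially like wild type.

Knockout sporozoites are likely to be scarce in salivary glands, so compare midgut sporozoites from both lines. Fewer of these glide, so score the motile fraction separately from speed.

Expected result: reference sporozoites will be slender crescents, roughly 10–12 µm long, with peripheral mCherry and normal gliding for their stage. Knockouts will be shorter and misshapen, often with a bulge near the nucleus. They should still glide, but clearly more slowly, giving a usable range for placing the cysteine mutants.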